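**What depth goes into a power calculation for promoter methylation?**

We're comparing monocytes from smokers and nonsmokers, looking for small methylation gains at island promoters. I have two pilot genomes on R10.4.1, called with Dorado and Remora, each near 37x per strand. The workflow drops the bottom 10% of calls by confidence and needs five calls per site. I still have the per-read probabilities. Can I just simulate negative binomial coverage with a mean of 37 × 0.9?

Use your pilot's actual passing counts. Multiplying by 0.9 assumes that every call is equally likely to be rejected, but some sites appear to confuse the caller on nearly every read. Your simulation will predict almost no extra missing sites, whereas you could lose about one island site in ten. Deeper sequencing may recover few of them.

1. Set the confidence cutoff once for the whole genome. At each site, tabulate total calls N and passing calls V, treating strands as you will in the final comparison. Keep sites with zero passing calls in the table.

2. Group sites into islands, GC-content bins, and CpG-rich and CpG-poor promoters, splitting promoters at an observed-to-expected CpG ratio of 0.6.

3. Within each group, compute **filter dropout = count(N ≥ 5 and V < 5) / all sites in the group**. This matters most, because a genome-wide figure dilutes the losses at your targets. List sites with N < 5 separately as low coverage.

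4. Simulate power by drawing from the observed V in your target promoters. Random thinning will do only if failures per site look binomial.

5. Flag retained sites where (N − V)/N exceeds your genome-wide discard fraction, 0.10. Many will cross that line by chance, but the group can be less reliable, so rerun the comparison without them.

6. If the losses hurt, try a looser cutoff or a different caller. Check accuracy afterward, since simply switching off the filter is not known to be safe.

7. If you have bisulfite data, inspect lost, flagged and unflagged sites separately. Restricting the check to shared sites hides the dropout.

The missing sites seem to be mainly unmethylated. That could inflate your promoter averages and remove the very sites where you hope to see gains. The one-in-ten estimate has little evidence behind it and may not carry across caller versions, so let your pilot counts overrule it.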